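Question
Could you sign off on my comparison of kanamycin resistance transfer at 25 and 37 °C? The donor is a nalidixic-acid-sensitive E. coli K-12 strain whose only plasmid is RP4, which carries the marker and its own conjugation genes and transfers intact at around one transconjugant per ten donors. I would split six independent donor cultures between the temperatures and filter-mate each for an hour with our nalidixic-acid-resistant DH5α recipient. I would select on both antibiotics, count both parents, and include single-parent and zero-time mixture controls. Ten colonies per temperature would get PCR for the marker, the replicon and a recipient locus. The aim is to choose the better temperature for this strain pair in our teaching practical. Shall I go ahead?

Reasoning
What would differ between these filters besides the temperature of transfer? Cells grow faster at 37 °C, so both parents and new transconjugants may multiply more during the hour. That would complicate a claim about the conjugation machinery itself. But both parents are counted, the mating is short, and the aim is to find which condition works better in a class. Any help from growth is a legitimate part of that answer.

Mating might also continue on the selection plates, blurring the comparison, since RP4 transfers well on surfaces. However, I know that nalidixic acid inhibits DNA transfer from sensitive donors, and the zero-time mixture measures exactly this background. At around one transconjugant per ten donors, the samples will also be heavily diluted before plating, leaving little chance of contact. I can drop that worry.

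Could the doubly resistant colonies be donors that have mutated to nalidixic acid resistance? Such mutants are many orders of magnitude rarer than the expected transconjugants, even if transfer falls considerably at 25 °C. The donor-only plates and the PCR for a recipient locus would expose them anyway.

I also wonder whether the marker could travel without its plasmid, or fail to establish. RP4 is the only plasmid present and is stated to transfer intact. It replicates independently, so the recombination defect I know DH5α carries is no obstacle, and its replication is not temperature-sensitive over this range. Cooler cells might express kanamycin resistance a little later, but students using this protocol would meet the same delay, so it belongs in the result.

Finally, splitting each of six independent cultures balances donor condition across the temperatures. That should reveal any difference large enough to matter for teaching, and if the two are close, convenience can decide. I expect 37 °C to give more colonies, though the design does not depend on that guess.

None of these possibilities threatens the decision being made, and I am confident the comparison will answer it. I will sign off on the plan as written.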